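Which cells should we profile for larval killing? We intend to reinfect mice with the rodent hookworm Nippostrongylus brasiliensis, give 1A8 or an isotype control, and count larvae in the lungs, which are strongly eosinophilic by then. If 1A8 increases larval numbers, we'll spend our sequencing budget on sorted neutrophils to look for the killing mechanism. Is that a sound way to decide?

Count eosinophils before committing the money. They can also decline after 1A8, so you might sequence the wrong cell, though this hasn't been established for worm infections. Compare absolute lung numbers with the isotype group, gating on high side scatter and CD11b-positive, Siglec-F-positive, CD11c-low staining. Don't exclude Ly6G-positive events, which may include eosinophils. If numbers are maintained, proceed. If they decline, test anti-CCR3 against its own control, confirming that neutrophils remain and eosinophil removal at least equals that with 1A8. If both antibodies raise larval counts, hold off. If only 1A8 does, sequence the neutrophils.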